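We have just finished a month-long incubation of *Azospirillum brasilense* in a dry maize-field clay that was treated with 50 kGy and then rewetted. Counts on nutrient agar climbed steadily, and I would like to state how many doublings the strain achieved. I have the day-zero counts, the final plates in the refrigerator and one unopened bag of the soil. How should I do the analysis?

Identify the colonies on those final plates first. Even your dose can leave soil bacteria alive, and their regrowth could produce the same rising counts. Tally each colony type and test representatives by strain-specific PCR to estimate f, the fraction that is yours. Net doublings are log2(f × final count/day-zero inoculant count), using counts per gram of dry soil.

Meanwhile, moisten replicate portions from the spare bag, incubate them uninoculated under the same conditions for a month and plate periodically. Until you have evidence from either check, report your totals only as upper bounds.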